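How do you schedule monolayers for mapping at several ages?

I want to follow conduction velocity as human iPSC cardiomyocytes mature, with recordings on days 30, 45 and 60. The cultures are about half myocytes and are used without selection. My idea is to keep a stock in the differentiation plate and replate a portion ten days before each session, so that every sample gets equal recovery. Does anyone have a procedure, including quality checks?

Replate all the portions together on about day 15, and let them reach their different ages in the mapping dishes.

Your schedule dissociates cells on days 20, 35 and 50. Unselected cardiomyocytes can lose much of their capacity to form a continuous conducting layer at around day 20. Your older samples could therefore show slow or fragmented waves because of when they were lifted, and you would attribute that to ageing. Equal recovery does not remove this effect.

Start once you see coordinated beating, within days 12-18. Treat with TrypLE for about 5 minutes at 37°C, then seed onto Matrigel in RPMI/B27 plus 10 µM Y-27632. Do not lift them again. Allow at least 10 days before the first recording, since conduction takes about a week to come back. Reserve undissociated wells for each of your three ages.

At every session, stimulate at 60 bpm and then 100 bpm, as faster pacing can expose hidden defects. Each stimulus should give one intact wave. From the 100 bpm recording, choose two equally sized regions at least 10 mm apart in the direction of travel. Line up the first peaks of their calcium traces and calculate the correlation. A value of 0.8-1.0 suggests uniform conduction, although noisy recordings score lower, so set your threshold using the controls.

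Next, compare conduction velocity and maximum capture rate with the reserved wells of that age. Finally, make a per-pixel amplitude map, which should show joined, branching routes instead of isolated patches. Normal sarcomeres, action potentials or connexin 43 staining do not prove that a sheet conducts evenly.

The day 20 limit is approximate, unexplained and based on one laboratory's experience. For an unfamiliar line, try replating on days 14, 18 and 24 with one shared mapping day.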